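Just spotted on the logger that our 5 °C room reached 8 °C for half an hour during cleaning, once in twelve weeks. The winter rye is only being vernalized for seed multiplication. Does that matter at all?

No, it doesn't matter. Rye vernalizes well at 8 °C, so that half hour still counted as chilling. Reversing vernalization takes much warmer conditions, typically days at around 20 to 30 °C or more, and becomes harder the longer plants have been chilled. Twelve weeks is also comfortably more than the six to eight that most winter rye needs.

Note the blip in the log and move the plants out as planned, with no extra cold. For a good seed crop:

- Give them a week or two at about 12 to 15 °C, then grow them at 16 to 20 °C with 16 hours of light. A cool start helps retain tillers and gives larger ears.
- Feed them as growth picks up, and have supports ready because rye gets tall under glass.
- Keep different accessions isolated, since rye is wind pollinated and mostly self-incompatible. If you use bags or tents, enclose several plants of the same accession together before flowering, and shake them gently each morning while pollen is shedding.

You can expect ears roughly four to seven weeks after transfer, depending on variety and temperature.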